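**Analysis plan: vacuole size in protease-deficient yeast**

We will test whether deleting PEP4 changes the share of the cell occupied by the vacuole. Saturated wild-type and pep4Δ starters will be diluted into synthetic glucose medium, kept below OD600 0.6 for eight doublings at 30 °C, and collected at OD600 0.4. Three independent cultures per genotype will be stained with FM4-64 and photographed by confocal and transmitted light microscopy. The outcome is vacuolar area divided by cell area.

**Staining.** Both genotypes will receive a dye pulse, a wash and the usual 30-minute chase at 30 °C.

**Justification.** Chase length needs special attention when yeast enters early stationary phase. Dye then moves to the vacuole so slowly that wild type is given about 3 hours, and pep4Δ cells, which lag further, need their timing established separately. Our starters are saturated, but the cells we stain will have doubled eight times at low density and will be in log phase. The delay associated with stationary cultures therefore does not apply, and we will not extend the chase or stagger the pulses.

**Measurement.** After the routine check that red rims coincide with vacuoles in transmitted light, an analyst blinded to genotype will outline each cell and its vacuolar lobes in the middle focal plane. The summed lobe area will be divided by the cell area.

**Comparison.** Each culture will contribute one mean ratio. We will report the difference between genotypes with a 95% confidence interval, treating cultures as the replicates.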